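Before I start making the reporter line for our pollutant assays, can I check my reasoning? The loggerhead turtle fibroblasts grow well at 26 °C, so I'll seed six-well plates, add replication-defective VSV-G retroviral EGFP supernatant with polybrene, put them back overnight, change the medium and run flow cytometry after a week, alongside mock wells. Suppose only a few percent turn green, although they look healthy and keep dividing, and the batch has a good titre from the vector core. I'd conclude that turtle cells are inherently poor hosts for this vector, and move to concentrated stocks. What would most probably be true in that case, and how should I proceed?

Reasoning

A few percent green would show that entry, integration and expression can all occur in these cells. Continued healthy division argues against polybrene toxicity or arrest, and a week should be ample for EGFP to accumulate. A weak promoter or species restriction remains possible. However, the core's titre was presumably measured on mammalian cells at 37 °C, so the comparison changes both host and temperature.

Growth at 26 °C shows that the turtle's machinery works there, but the vector's comes from mammalian viruses. Cooling is expected to slow uptake and reverse transcription. Meanwhile, the cells continue to degrade the particles they internalize, and a conventional murine retroviral vector must also survive until mitosis to reach the chromosomes. Slower processing and a longer cell cycle could therefore lose most incoming genomes, even in a thriving culture. Secreted inhibitors or crowding could contribute, but are less likely in freshly seeded, dividing wells.

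The more probable explanation is thus inefficient transduction at 26 °C, with the cells being better hosts than they appear. Confidence is moderate, since the proposed experiment cannot separate the two. Concentrated stock might raise the yield, but would leave that bottleneck in place.

Before buying it, apply the same supernatant to subconfluent turtle cells at 26 °C and at warmer settings, such as 30 to 33 °C overnight and 37 °C for several hours, then return them all to 26 °C. Include matching warmed mock wells, since heat tolerance cannot be assumed. Also transduce a permissive mammalian line at 26 °C and 37 °C, to show how much the cold alone costs this batch. If warming helps, make the line with the mildest effective exposure and sort the green cells. Concentration becomes the sensible next step only if tolerable warming fails.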